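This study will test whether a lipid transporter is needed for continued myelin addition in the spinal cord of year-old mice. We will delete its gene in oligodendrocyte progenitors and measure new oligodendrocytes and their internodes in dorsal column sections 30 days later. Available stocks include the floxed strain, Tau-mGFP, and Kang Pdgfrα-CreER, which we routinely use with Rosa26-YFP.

Kang's specificity with Rosa26-YFP cannot be assumed with Tau-mGFP. That combination can label the CNS too broadly to distinguish cells, even with single-dose tamoxifen. We will therefore measure internodes using Rivers Pdgfrα-CreERT2, which marks some progenitors and their descendants, scoring PDGFRα-positive cells separately. Because supporting evidence is sparse, cord sections must first show resolvable cells at days 7 and 30, checked against vehicle and Cre-negative tissue.

Partial deletion could conceal an effect. Kang mice lacking Tau-mGFP will provide confirmatory EdU-positive, CC1-positive densities after drinking 0.2 mg/mL EdU from day 7 for about 24 days.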